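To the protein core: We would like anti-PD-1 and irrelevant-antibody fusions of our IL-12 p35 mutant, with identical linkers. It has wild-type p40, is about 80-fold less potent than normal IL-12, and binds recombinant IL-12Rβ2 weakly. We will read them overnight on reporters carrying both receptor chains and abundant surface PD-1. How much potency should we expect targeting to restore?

Reply: The usual worry is too little antigen, but your reporters have plenty. We are more concerned that your binding evidence comes from one component of a larger complex. Leave out something that contributes contacts, and binding looks poorer than it is. Certain small antibody fragments, for example, touch both a receptor and a drug lodged in it, and score as nonbinders on drug-free cells.

Your measurement leaves out IL-12Rβ1, which your p40 can still engage. The mutant may therefore bind cells well. If so, expect the two fusions to be about equally weak, probably because the antibody duplicates an attachment that already exists. The 80-fold loss does not predict the gain.

Good candidates for rescue have lost binding to intact cells, although that rule rests on few designs. Before ordering, titrate tagged mutant and wild type on your reporters by flow cytometry, from 10 pM to 1 µM, with no targeting antibody. Subtract receptor-negative background. If binding is near normal, send us instead a p40 mutant that binds cells poorly but signals at high doses, and measure the EC50 ratio of its two fusions.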